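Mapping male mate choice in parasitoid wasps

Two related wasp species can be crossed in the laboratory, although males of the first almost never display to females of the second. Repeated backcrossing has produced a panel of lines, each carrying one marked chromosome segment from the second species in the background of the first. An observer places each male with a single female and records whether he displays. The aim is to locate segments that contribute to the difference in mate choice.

Test half of each line's males with F1 hybrid females and half with females of the first species. Check beforehand that F1 females carry the second species' cue and are courted sometimes, though clearly disfavored. Pure females of the second species may present several deterrents, so even an influential segment can leave displays at zero.

For each line, calculate the fraction displaying to F1 females minus the fraction displaying to first-species females. Seek positive values, using the other lines as the reference. Comparison with segment-free males can confuse general sluggishness with altered preference.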